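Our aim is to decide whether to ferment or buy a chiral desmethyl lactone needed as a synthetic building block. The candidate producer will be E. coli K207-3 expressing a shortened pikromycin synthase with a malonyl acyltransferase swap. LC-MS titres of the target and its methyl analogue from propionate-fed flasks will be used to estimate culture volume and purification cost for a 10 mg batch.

We will base the costing on malonate-supplemented cultures. With propionate alone, limited malonyl-CoA can depress target titre more than tenfold and leave the methyl analogue dominant, inflating both estimates.

We will integrate matC and matB, which provide malonate import and activation, and measure both lactones in triplicates given 20 mM propionate with or without 20 mM disodium malonate. If target titre and ratio improve, the process will include malonate. Required volume equals target mass divided by the product of titre and fractional recovery, so a realistic 1 mg/L implies 10 L before losses. We will compare the supplier's quote with the cost calculated from our supplemented titres.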